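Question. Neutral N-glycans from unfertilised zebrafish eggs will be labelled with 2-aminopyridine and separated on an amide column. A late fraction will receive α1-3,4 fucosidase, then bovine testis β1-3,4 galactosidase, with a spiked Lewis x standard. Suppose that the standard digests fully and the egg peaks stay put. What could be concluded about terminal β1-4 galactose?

Model answer. Absence is being inferred from one probe's silence. Probes recognise local features, which some versions of a target lack. An antibody listed against a shared domain of fly Mmp1 misses one splice form, probably because it really binds a neighbouring variable stretch.

Here the probe is the galactosidase, and the standard vouches only for galactose on GlcNAc. A negative score could therefore undercount.

Zebrafish antennae can end in Galβ1-4Gal, which resists this galactosidase and also blocks the fucosidase. The result is thus "resistant, unresolved". Obtain compositions by LC-MS, flag hexoses beyond three core mannoses and one galactose per antenna, and examine those peaks by MS/MS. Establish linkage with authentic standards, or with methylation analysis and NMR.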